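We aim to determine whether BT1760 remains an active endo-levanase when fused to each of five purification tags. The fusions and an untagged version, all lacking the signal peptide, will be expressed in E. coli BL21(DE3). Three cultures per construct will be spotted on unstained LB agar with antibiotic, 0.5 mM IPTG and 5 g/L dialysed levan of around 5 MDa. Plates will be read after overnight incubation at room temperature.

**Plate scoring.** Each spot will be described as having a turbid zone, a clear zone, both or neither. Any zone will make it a candidate. This rule matters most, because cells producing active BT1760 can form a wide halo without clearing, and a clearing requirement could wrongly blame a tag for loss of function. Empty-vector cells will be included on all plates.

**Product analysis.** We will melt plugs from each zone, its boundary, distant agar and the control at 100°C. Samples of 0.5 µL will be loaded on silica thin-layer plates with levan, fructose, sucrose, 1-kestose and nystose standards. Plates will be developed twice in a fume hood in chloroform, methanol and water (90:65:15 by volume). They will be dipped in water-saturated butanol with 3% urea and 1 M phosphoric acid, then heated at 120°C for 10 minutes.

**Decision rule.** Appearance alone will not establish activity. We will advance a fusion to purification when its zone, cloudy or clear, contains an oligosaccharide ladder found in neither distant nor empty-vector agar.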